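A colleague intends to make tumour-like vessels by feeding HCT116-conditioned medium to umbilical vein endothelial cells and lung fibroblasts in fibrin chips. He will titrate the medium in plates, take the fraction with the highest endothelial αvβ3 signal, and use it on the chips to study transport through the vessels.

Plate signals come from cells that never have to carry flow, whereas transport data come only from open, connected vessels. Because αvβ3 keeps climbing with dose, his titration will favour one-half or more, where networks take extreme forms and perfuse unreliably. How often they fail hasn't been measured.

He should start at one-third, which gives perfusable vessels roughly half again as wide as controls. After comparing diameter and dextran passage at zero, one-third and one-half on day seven, he should keep the dose that alters shape while preserving flow.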